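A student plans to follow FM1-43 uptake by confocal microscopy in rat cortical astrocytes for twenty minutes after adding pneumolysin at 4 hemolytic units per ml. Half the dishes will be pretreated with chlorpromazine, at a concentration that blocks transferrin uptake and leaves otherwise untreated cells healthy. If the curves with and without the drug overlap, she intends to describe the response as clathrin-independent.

**1. Would overlapping curves justify her description?**

No. In cultured glia, chlorpromazine reduces pneumolysin-induced endocytosis when the toxin dose is low. At higher doses it increases cytotoxicity and does not inhibit. Her drug-only checks cannot reveal injury that requires both agents, and dividing by a drug-only control cannot remove it.

**2. What must accompany the uptake curves before a lack of inhibition can be interpreted?**

She needs permeabilization measured within the same twenty minutes in dishes given vehicle, chlorpromazine, pneumolysin or both. For each, she divides the number of propidium iodide-positive cells by the total. Extra damage in the combination, compared with each agent alone, makes uptake at that dose inconclusive.

**3. What should she change before starting?**

She should expect the interaction and cut the pneumolysin to about 1 hemolytic unit per ml, recording both uptake and damage there. After scaling each trace to its initial value, she compares toxin over vehicle with combination over drug alone. She should then report a reduction as evidence for clathrin involvement at that lower dose.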